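Optical mapping is meant to time the heart's activation with a voltage-sensitive dye. Over the thin right ventricle of a mouse paced from the left, the signal often rises twice, probably because the underlying septum contributes. Timing it at half height then suggests a false delay.

Extracting algae is meant to reveal their internal selenium. After plain saline washes, however, selenite remains on their surfaces and is tallied with the contents. In both procedures, something just outside the intended region seems to belong to it.

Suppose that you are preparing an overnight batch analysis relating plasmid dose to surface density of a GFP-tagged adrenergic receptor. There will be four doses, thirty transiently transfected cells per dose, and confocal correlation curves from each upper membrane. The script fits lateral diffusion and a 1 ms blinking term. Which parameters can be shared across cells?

Sharing a parameter presumes that you know its source, but a probe that overshoots its target imports signal from next door. Here the cytoplasm corresponds to the septum or the algal surface. It carries membrane-bound receptor whose diffusion decays near 1 ms, even without free GFP. A shared blinking term would inflate surface density and conceal any change in this pool with dose. Unlike selenite, it cannot be washed off, so separate it in the analysis.

1. Double the pinhole diameter on a few cells. A longer fast time indicates diffusion, and an unchanged one indicates photophysics.
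2. If it lengthens, fit slow 2D plus fast 3D diffusion, multiplied by photophysics initialized at 5–10 µs.
3. Share the calibrated focal dimensions, but let particle number, diffusion times and the fast fraction vary by cell.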